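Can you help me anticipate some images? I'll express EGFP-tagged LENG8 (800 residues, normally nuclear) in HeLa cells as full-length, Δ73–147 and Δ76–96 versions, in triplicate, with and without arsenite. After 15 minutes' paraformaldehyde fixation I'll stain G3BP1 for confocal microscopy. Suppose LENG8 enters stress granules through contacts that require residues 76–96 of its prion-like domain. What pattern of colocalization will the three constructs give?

After arsenite, full-length LENG8 should colocalize with G3BP1 in cytoplasmic granules, while both Δ73–147 and Δ76–96 should show little or no enrichment there. Without arsenite, all three should be mainly nuclear, with G3BP1 diffuse in the cytoplasm.

The two mutants should look alike because 76–96 lies entirely within 73–147, so each lacks the contacts needed for entry. The granules themselves should still form in all three stressed samples, since the cells' own G3BP1 and its partners assemble them. With G3BP1 shown in red, you would see yellow cytoplasmic puncta for full-length LENG8 and red puncta for both deletions. Expect the nuclei to stay bright green throughout, as only a fraction of the full-length protein needs to relocate to be visible.

A mutant could also miss the granules by being held more tightly in the nucleus. That would require the same 21 residues to govern export or retention as well, which nothing here suggests. It would also only reduce granule signal further, so under your assumption the predicted pattern is the same.

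Line scans across granules should show coincident EGFP and G3BP1 peaks for full-length LENG8, and G3BP1 peaks over a flat EGFP trace for both mutants. The ratio of EGFP in granules to surrounding cytoplasm should be clearly above one for full-length and near one for each deletion.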